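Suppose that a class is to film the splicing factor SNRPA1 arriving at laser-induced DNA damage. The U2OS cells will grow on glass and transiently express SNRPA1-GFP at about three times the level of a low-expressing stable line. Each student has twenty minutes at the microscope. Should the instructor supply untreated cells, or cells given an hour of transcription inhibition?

The demonstration asks one stock of molecules to serve two purposes. An established use can absorb most of such a stock and leave a new one with almost nothing. This is probably why SNRPA1-GFP scarcely marks laser tracks at low expression, yet does so once inhibiting transcription has reduced the demand from splicing.

That limitation requires a lack of spare protein. These cells express three times as much, within the two- to fourfold range that gives visible recruitment without drugs. The instructor should therefore supply untreated cells. Students should take a baseline image, draw the track and film at once, because the stripe forms quickly and is short-lived.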